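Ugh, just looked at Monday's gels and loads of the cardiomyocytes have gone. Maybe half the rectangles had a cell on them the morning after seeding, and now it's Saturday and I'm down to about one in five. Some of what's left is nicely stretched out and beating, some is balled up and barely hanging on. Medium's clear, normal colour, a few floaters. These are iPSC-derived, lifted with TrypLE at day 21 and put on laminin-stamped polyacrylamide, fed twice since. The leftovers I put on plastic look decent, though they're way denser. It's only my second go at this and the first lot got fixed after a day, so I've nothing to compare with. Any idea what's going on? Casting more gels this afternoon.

My best bet is that the laminin isn't anchored well enough, so the cells pull themselves off as they start beating harder. Some loss is normal for single cardiomyocytes, but you should be able to keep more. In order of likelihood, I'd consider these causes.

1. The protein is weakly attached. Plain polyacrylamide holds it poorly, so add covalent coupling if you have none. With sulfo-SANPAH, use about 0.5 mg/ml freshly diluted in 50 mM HEPES, pH 8.5, give it 5 to 10 minutes of 365 nm UV, rinse quickly, remove surface liquid and stamp straight away. If you already do this, try a fresh aliquot, since it hydrolyses readily.

2. The cells grip laminin alone poorly. Try stamping Matrigel, diluted about 1:10 and kept cold while inking, or fibronectin at 50 µg/ml.

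3. The cells are struggling with replating and isolation, which the dense culture on plastic would mask. Keep the TrypLE step as short as gentle dissociation allows, and seed with 5 to 10 µM Y-27632 and 10% serum or KnockOut Serum Replacement for the first day. Then feed by slow, warm half changes, never letting the gel drain.

To tell these apart, stain one of Monday's gels for laminin, ideally beside an unseeded one. Faint or torn rectangles point to anchoring, while intact, empty ones point to the ligand or the cells. A live/dead stain before fixing takes half an hour, and if the balled cells are alive, adhesion is the likelier problem.

This afternoon, keep the stiffness unchanged and cast enough to compare your current method, freshly coupled laminin and freshly coupled Matrigel, with three gels each. Seed from one suspension and count the same fields on days 1, 3 and 5. If all three empty out, try conditioned medium from your dense cultures and plan to record around day 3. If you lactate-purify and then return to glucose, staying in the lactate medium may also slow losses over the following weeks, possibly by favouring oxidative metabolism. That varies between labs, so compare both media on a few gels before switching. Meanwhile, Monday's stretched, beating cells are worth filming today to settle your imaging settings.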